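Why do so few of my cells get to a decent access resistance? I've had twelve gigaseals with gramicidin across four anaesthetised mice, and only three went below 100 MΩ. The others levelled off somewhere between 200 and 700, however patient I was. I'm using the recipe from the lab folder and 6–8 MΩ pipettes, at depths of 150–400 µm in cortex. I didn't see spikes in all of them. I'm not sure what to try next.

My best bet is that many seals aren't on healthy neuronal somata, though three in twelve is respectable in vivo. I'd try these in order:

1. Check what you've sealed on. Glia, processes and debris also give gigaseals. Look for spikes or up and down states, since neurons can be silent under anaesthesia, and see whether your failures lacked both.
2. If spiking cells stall too, refresh the gramicidin. Just before recording, vortex and sonicate 80 µg/mL into prefiltered internal at 37 °C, and minimise any clean tip fill.
3. Use 4–6 MΩ pipettes for a larger membrane patch.

With that mix, replace the pipette if access is above 100 MΩ ten minutes after sealing, since good patches open quickly and stalled ones rarely recover. The cutoff is approximate, so follow a few for longer if your successes only just make it. If yield stays poor, target somata under two-photon guidance, or use amphotericin B if native chloride doesn't matter.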